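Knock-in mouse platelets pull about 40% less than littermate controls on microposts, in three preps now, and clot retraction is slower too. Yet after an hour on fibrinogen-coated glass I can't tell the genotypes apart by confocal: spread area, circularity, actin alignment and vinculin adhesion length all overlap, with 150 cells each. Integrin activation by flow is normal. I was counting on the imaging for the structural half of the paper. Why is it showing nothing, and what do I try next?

Most likely the imaging is right, and your platelets build a normal-looking cytoskeleton that pulls less. Spreading depends mainly on actin polymerisation and integrin engagement, and on rigid glass even reduced myosin force can be enough to align bundles and mature adhesions. More cells won't change that.

I'd measure packing within those structures next, since mild myosin inhibition can loosen it while barely changing adhesion length. Use STED for phalloidin intensity per bundle width and myosin IIA cluster intensity, and STORM with DBSCAN clustering for vinculin. Look for less actin per width, dimmer myosin clusters and larger, sparser vinculin nanoclusters. Your mutation may not mimic a drug, so pilot 20 to 50 cells per mouse, staining and imaging littermates together at identical settings.

Also blot for total myosin IIA and phospho-Ser19 light chain at rest and about 1 and 5 minutes after thrombin, and stain spread cells for both. Reduced phosphorylation points towards ROCK, MLCK or the phosphatase, whereas normal levels point to the motor, filament assembly or coupling to adhesions.

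Alternatively, the mutants may have caught up by an hour, which fixing at 5, 15 and 30 minutes will reveal. If packing and timing both draw a blank, try fibrinogen-coated gels of roughly 5 to 50 kPa, or stain directly on the posts to pair structure with force.

Use your micropost agonist throughout, analyse blind with the mouse as the replicate, and include wild-type cells with blebbistatin titrated to a 40% force loss. If those also look normal, your readouts can't see a deficit this size. Either way, reduced force with preserved overall architecture is a result worth a figure.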